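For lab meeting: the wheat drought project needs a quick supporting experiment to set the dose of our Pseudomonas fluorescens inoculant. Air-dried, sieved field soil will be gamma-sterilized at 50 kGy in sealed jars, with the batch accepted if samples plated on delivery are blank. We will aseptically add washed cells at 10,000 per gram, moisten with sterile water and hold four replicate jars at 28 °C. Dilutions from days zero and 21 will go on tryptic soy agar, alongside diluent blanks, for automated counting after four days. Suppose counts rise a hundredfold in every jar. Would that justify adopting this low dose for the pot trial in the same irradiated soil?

A hundredfold rise takes me from ten thousand to about a million colony-forming units per gram, fewer than seven net doublings. That is easy to believe for P. fluorescens in irradiated soil, where killed biomass supplies food. Washing the cells makes medium carryover negligible, diluent blanks cover contamination during dilution, and four jars agreeing puts the rise well beyond counting noise.

But what else could end up on those plates? Field soil starts with an enormous population, including spores and radiation-resistant cells. A dose of 50 kGy usually sterilizes it, although air-drying makes organisms harder to kill. Blank plates on delivery show only that small samples contained nothing ready to grow at that moment. Rare or injured survivors could pass that test. I then give them water, released nutrients and three weeks at 28 °C to repair and multiply. Even one survivor per gram needs only twenty doublings to supply my entire final count.

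Would the inoculant simply swamp them? Its head start makes that likely if it establishes, but establishment is what I'm testing, and washed cells added to dry soil may die back. The day-zero count can't settle their later fate. Tryptic soy agar grows many soil bacteria, and an automated total doesn't identify them. All four jars share one soil batch, so they could share the same regrowth while every diluent blank stays clean. Using that soil in the pots would just reproduce the mistake.

Growth of the inoculant is the likelier explanation, but there is a real risk of choosing the dose from another organism's counts, so I wouldn't adopt it on these totals alone. I'll include uninoculated jars, moistened, incubated and plated identically, and check representative day-21 colonies from the inoculated jars with a strain-specific PCR. If the controls stay essentially blank and the colonies are my strain, the low dose is reasonable to take into the pot trial.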